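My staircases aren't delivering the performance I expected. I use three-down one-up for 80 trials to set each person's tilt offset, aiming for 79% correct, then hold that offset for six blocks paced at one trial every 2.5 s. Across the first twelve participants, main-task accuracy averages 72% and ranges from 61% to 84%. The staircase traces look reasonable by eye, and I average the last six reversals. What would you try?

I'd first make the staircase trials identical to the main task, including the 2.5 s pacing. You probably have two problems: a systematic shortfall of about seven points, and noisy individual estimates that widen the spread.

The likeliest cause of the shortfall is that the main task is harder. If the staircase was self-paced, people could get ready for each stimulus and take their time answering. Match the response window, feedback and stimulus uncertainty too, and check whether missed responses are being scored as errors.

Next comes fatigue over six blocks near threshold. Breaks of 30 to 60 s and about 10% easy trials, excluded from the accuracy score, help people stay engaged and remember what to look for.

The staircase itself probably explains much of the spread. Six reversals cover only about 20 to 25 trials, and large steps can bias the estimate even when the trace looks tidy. Use steps of about 0.05 to 0.1 log units after the initial descent, discard the first two or three reversals, and take the geometric mean of the rest.

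Your existing data should separate these, so plot accuracy by block, with and without misses. Recovery when misses are removed implicates the pacing, while starting near 79% and sliding suggests fatigue. If accuracy is low from block one, fit a psychometric function to each person's 80 staircase trials, with a shared slope and a 2% lapse rate. If the fits predict about 72% at the offsets you used, the reversal estimates were too low. If they predict 79%, suspect the change of task.

For the next participant, give 30 practice trials, run the paced staircase, and set the offset from the fit. If accuracy still misses, and your design allows it, adjust the offset by 10 to 15% between blocks whenever accuracy falls outside roughly 72 to 86%. Even with good calibration, expect individuals to land five or so points either side of target.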